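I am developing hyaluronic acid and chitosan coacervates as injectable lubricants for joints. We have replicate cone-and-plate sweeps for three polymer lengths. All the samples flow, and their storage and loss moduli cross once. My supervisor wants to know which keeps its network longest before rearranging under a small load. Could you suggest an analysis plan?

Base your choice on the slow time from a two-mode fit. Simply inverting the crossover can miss it tenfold, because fast chain motion takes over that reading once its viscosity tops about a quarter of the network's.

Match both curves at once to G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²] and G″ = Σ ηᵢω/[1 + (ωτᵢ)²], using rad/s and common, nonnegative viscosities ηᵢ and times τ₀ < τ₁. Extend the sweep downward if τ₁ is poorly determined. Choose the largest τ₁, provided its lead exceeds the uncertainty across replicates.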